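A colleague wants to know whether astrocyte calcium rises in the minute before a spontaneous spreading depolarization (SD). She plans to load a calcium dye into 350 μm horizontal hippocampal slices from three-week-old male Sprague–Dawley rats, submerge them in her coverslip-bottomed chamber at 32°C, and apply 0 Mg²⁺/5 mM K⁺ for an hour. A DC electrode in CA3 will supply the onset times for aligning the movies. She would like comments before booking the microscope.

Most people would begin by perfecting dye loading in the rats already on hand. But every aligned movie requires an SD, and this preparation is a poor bet for supplying one. Even with solution flowing over both faces, young rat slices give little or no SD, although about three quarters give seizure-like events. Calcium aligned to those bursts would answer a different question. The rat rate in a top-flow chamber like hers hasn't been established, and using three-week-olds seems not to remove the species difference, though that rests on anecdote.

Slices from C57BL/6 mice aged three to five weeks develop SD within the hour about 80% of the time with flow above and below. With flow above only, that drops to about 20%, so she needs to change the chamber too.

There will usually be one SD, at an unpredictable time averaging half an hour. She should therefore image throughout at low illumination and align to the start of the slowly recovering negative DC shift.

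My recommendation is to book the microscope once she has mice and a dual-flow chamber.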